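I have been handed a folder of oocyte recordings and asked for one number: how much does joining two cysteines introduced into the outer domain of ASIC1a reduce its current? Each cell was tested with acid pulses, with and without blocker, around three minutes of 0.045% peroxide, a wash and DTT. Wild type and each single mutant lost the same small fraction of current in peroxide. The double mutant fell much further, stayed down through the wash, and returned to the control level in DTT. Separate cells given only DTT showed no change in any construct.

My first instinct is to normalize the double mutant to wild type, so I should think about when that fails. It fails when peroxide inhibits the channel through a lone engineered thiol, causing a loss that DTT does not undo. Wild type cannot reveal that loss, and it gets counted as linking. The warning would be a single mutant that falls further than wild type and stays down. In that case I would try 1 µM copper sulfate for about 40 seconds to get a cleaner estimate.

Here, both single mutants track wild type. Each cysteine has faced the full peroxide exposure without its partner, and neither added any inhibition. Peroxide is suitable for this pair, and I can work with the recordings I have.

First, I will subtract the current remaining in blocker from each measurement. For each cell, I will calculate R as blocker-sensitive current after peroxide and washing divided by that before peroxide, then summarize R by construct.

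Second, I need the response expected without a link. In general that is R_single1 × R_single2 / R_wildtype. Because all three values are alike, it reduces to R_wildtype.

Third, I will calculate inhibition as 1 − R_double / R_wildtype, carrying through the cell-to-cell uncertainty in both groups.

Fourth, I will show the evidence for a link beside the number. The extra loss needs both cysteines, persists after washing and reverses with DTT. The lack of response to DTT alone gives me no reason to suspect that spontaneous bonds affected the baseline.

Finally, I will label the result as inhibition of whole-cell current. I do not know what fraction of channels became linked, so I cannot give an effect per channel. The ordinary normalization stands, and I can finish without injecting more oocytes.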